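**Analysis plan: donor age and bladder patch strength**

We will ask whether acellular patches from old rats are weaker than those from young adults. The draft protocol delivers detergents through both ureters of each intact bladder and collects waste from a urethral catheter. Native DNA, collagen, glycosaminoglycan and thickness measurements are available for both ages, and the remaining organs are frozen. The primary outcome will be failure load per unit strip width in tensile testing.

**Protocol amendment.** We will remove every bladder's apex before perfusion. Urethral outflow lets the organ fill, which thins the wall, removes about half or more of the collagen and leaves more DNA behind. Such damage could hide an age effect or, if one age is more susceptible, create one.

**Processing.** Both ages will receive the same detergent schedule at 3 ml/min. Operators will clear or widen the outlet at any sign of swelling or pooling and will log the event.

**Quality checks.** Because the evidence for open drainage is sparse, a pilot will compare matrix content and thickness with age-matched native tissue and confirm nuclear clearance by DAPI. Thin walls with residual nuclei will prompt inspection of the outlet before detergent times change. Contents will be reported per dry weight, calculated as wet-weight content divided by (1 − water fraction).

**Comparison.** We will average strips within each donor and report the difference between ages with a 95% confidence interval. A sensitivity analysis will omit bladders that swelled. Any scaffolds made under the draft protocol will be reported separately.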